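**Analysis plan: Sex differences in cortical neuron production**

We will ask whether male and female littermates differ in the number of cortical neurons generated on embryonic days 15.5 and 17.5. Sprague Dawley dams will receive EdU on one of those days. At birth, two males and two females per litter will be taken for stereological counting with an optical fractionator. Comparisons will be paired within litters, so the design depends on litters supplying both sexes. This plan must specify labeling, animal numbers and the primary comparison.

Litter size at birth falls when Sprague Dawley dams receive more than 25 mg/kg EdU, whereas 10 or 25 mg/kg has little effect. Smaller litters are less likely to contain two pups of each sex. A BrdU-style dose of 50 mg/kg would therefore leave fewer complete sets than colony records predict.

**Dose.** Every dam will receive 25 mg/kg once. On our injection days, this largely maintains litter size and labels distinct neuronal cohorts.

**Numbers.** For each day, we will divide the number of complete sets required by the fraction of untreated litters containing at least two pups of each sex, and round up.

**Early check.** Before ordering the balance, we will compare live births from the first three dams with untreated records and stain one pup per litter.

**Staining.** Fresh buffer will be assembled in the order 0.1 M PBS, 5 mM CuSO4, 1 mM THPTA, 30 mM sodium ascorbate and 25 µM Cy3 azide. We will mix at each step and verify transparency after adding ascorbate. Permeabilized 50 µm floating sections will react for 30 minutes in darkness at room temperature. Staining passes if nuclei are readily counted and the later injection labels more superficial layers.

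**Comparison.** A counter blind to sex will estimate labeled neurons per cortex. We will subtract the female mean from the male mean within each litter and report the average difference and confidence interval for each day, with the litter as the unit.

**Decision.** Weak signal in regions born on the injection day will prompt work on detection ahead of any dose increase. Small litters with strong signal will prompt a test of 10 mg/kg alongside vehicle controls. We would verify both counts and births there, since detectability is supported only by anecdote and a yield advantage is undemonstrated. If both early checks pass, all remaining dams will receive 25 mg/kg.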